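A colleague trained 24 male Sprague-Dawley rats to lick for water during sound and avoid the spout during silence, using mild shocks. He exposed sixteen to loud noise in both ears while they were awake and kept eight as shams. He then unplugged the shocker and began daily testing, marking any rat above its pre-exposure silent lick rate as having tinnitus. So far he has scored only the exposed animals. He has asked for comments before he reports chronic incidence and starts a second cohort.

Keep the shocker running after exposure in the second cohort, at the final training current and schedule, shams included. Unplugging it is understandable, since punishment might teach a rat to regard tinnitus as silence. However, unpunished suppression fades, and shams can pass the baseline cutoff as early as the first test. Mild, capped, intermittent shock can keep them stable while affected rats continue to lick.

The present cohort cannot give a trustworthy chronic incidence. He should score the shams now and compare the earliest session with their range on that day. Shock-free testing suits only two or three widely spaced sessions against time-matched shams, and the separation narrows with repetition.

For the repeat, he should shuffle roughly 200 sound trials across five bands with 50 silent trials, all eight seconds long. Water follows every third lick in sound and never comes in silence. The shock should last one second at the lowest current that breaks contact, usually 0.25–0.75 mA. It should spare the first two seconds of silence and follow no more than half of silent licks, up to twice per preceding band and ten times per session.

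He should compute licks per silent trial for each preceding band, discarding lick-free stretches that start with a sound trial, since an idle rat looks suppressed. The top of four stable baseline sessions, around one lick per trial, gives the cutoff. Nearly all exposed rats will exceed it at first, so chronic status requires at least one band consistently above it during weeks five to seven.

Finally, he should confirm stable shams, unchanged sound licking and comparable hearing thresholds in positives and negatives. Negatives should lick more in silence three hours after salicylate (350 mg/kg intraperitoneally) than after saline, and recover within five days. Even then, the behavior does not independently prove tinnitus, and some remission may be relearning.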